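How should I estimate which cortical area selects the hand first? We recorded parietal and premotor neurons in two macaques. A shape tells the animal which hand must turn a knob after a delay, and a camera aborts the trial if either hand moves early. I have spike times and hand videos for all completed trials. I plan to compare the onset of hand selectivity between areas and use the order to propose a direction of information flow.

Best answer: Trials that pass a stillness check, even a video threshold of 1–2%, can contain tiny movements that differ by instruction. Their commands or sensory feedback may supply your earliest selectivity, so your latencies could be timing a twitch.

Before estimating onsets, extract each hand's image luminance and centroid position from the accepted trials. Reference them to values before the shape appears, since a later reference can hide early motion. For each monkey separately, predict the instructed hand from these traces with cross-validated linear discriminant analysis, covering both cue and delay. Compare accuracy with that obtained from shuffled labels.

Next, plot each hand's traces against that monkey's neural selectivity. If motion predicts the instruction, report the onset as possibly movement-related. Base your ordering of areas on an animal whose motion is uninformative, after checking that it shows the early selectivity at all. If neither qualifies, the order of selection remains unresolved.

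Matching timing is only correlational evidence, and chance decoding leaves isometric contraction untested unless you record electromyography.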